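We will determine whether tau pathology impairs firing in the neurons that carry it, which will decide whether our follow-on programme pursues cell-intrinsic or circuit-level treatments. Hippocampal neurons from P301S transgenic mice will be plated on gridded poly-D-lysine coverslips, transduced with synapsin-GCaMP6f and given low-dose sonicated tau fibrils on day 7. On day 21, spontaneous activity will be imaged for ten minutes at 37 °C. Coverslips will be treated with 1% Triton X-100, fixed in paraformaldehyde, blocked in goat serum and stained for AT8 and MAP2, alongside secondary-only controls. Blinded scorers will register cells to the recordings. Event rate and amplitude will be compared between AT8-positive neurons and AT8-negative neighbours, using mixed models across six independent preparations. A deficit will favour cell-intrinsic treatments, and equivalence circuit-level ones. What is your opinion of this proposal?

The comparison depends on what an AT8-negative neuron really is, so let's follow the staining in order. The cells meet 1% Triton before fixation. That extracts soluble proteins and leaves insoluble tau behind, which is useful for showing aggregates, but it also washes away soluble phosphorylated tau and small oligomers.

These neurons come from P301S mice and have all been exposed to seeds, so many apparently negative neighbours may have carried abnormal soluble tau during the recording, although results on how widespread this is after seeding are mixed across labs. If that tau impairs firing, both groups could be impaired from within and look equivalent. We would then choose circuit-level treatments for a cell-intrinsic problem. Secondary-only controls cannot reveal antigen that has been washed away.

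Extraction also removes GCaMP, but the recordings are already complete and the grid supports registration, so that matters less. Leftover seeds should not stain with AT8, provided they are unphosphorylated recombinant tau. Two weeks is also a reasonable interval for seeding in these neurons.

The activity readout raises a more serious concern. By day 21, hippocampal cultures usually fire in shared bursts. A neuron with reduced excitability can still be recruited into every burst, so its event rate may match its neighbours'. Amplitude helps somewhat, but it also reflects indicator level, saturation and calcium handling. Conversely, a quieter cell might simply receive fewer inputs. Spontaneous activity alone therefore does not tell us where the defect lies.

I am fairly confident that the proposal risks misdirecting the programme, especially if the groups look equivalent, and I would make two changes. First, we should fix the recorded coverslips before permeabilising them, scoring somatic AT8 as a graded burden so that diffuse tau counts alongside inclusions. Second, we should end each recording with graded field stimulation under synaptic blockers, which tests each neuron's response without network drive. A deficit that scales with tau burden and persists under blockade would favour cell-intrinsic treatments, whereas equal spontaneous activity alone would not establish a circuit mechanism.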